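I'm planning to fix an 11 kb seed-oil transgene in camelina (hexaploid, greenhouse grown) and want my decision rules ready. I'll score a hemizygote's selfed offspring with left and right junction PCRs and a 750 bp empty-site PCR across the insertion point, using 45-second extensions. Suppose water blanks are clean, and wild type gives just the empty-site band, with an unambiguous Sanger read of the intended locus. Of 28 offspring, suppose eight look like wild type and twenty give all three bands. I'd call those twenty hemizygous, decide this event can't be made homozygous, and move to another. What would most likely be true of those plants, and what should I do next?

Selfing a hemizygote should give about seven wild types and twenty-one carriers among 28 offspring. If homozygotes die, the expectation becomes roughly nine and nineteen. Eight and twenty fits either, so the decision rests entirely on whether the empty-site band proves that an uninterrupted allele is present.

Missing homozygotes by chance is very unlikely, since two thirds raised to the twentieth power is about 0.03 percent. Amplification across 11 kb in 45 seconds is improbable and would give the wrong size. Clean blanks argue against reagent contamination.

Camelina, though, has three very similar subgenomes, and a plant homozygous for the insertion should still carry uninterrupted homoeologous sites. The clean wild-type Sanger read seems to exclude their amplification, but it comes from a reaction containing the perfectly matched target, which can outcompete slightly mismatched copies. In a homozygote that competitor is effectively gone. The same primers may then amplify a homoeologue to a convincing band of nearly the same size by the final cycle. Specificity in wild type therefore need not carry over to the very genotype being sought.

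True lethality or failed transmission through one gamete remains possible, for example from an associated rearrangement or a harmful oil composition. However, hexaploid redundancy makes lethality from simple gene disruption less likely.

The more probable reading is that the twenty include about six or seven homozygotes, with the rest hemizygous. The event should be kept, and the empty-site bands from those carriers sequenced and compared at positions that distinguish the subgenomes. Plants yielding only homoeologous sequence are the likely homozygotes, and can be confirmed by finding the junction in all of about twenty selfed progeny.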